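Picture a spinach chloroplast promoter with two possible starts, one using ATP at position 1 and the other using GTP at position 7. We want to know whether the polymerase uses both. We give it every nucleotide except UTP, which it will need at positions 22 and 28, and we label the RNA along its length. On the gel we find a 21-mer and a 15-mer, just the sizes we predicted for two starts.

Run it again with gamma-labeled GTP as your only tracer before you believe in both. Why? Starving a polymerase of one nucleotide doesn't always stop it. A chain begun at 7 can sneak past 22 and stall at 28, and that also makes 21 nucleotides.

Only a chain's first nucleotide retains its gamma phosphate, so keep phosphatase away. If your 21-mer lights up, and your inactive-enzyme control stays dark, that band contains downstream RNA. Until you have identified its 5′ ends, the upstream start could account for all of that band, some of it, or none.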